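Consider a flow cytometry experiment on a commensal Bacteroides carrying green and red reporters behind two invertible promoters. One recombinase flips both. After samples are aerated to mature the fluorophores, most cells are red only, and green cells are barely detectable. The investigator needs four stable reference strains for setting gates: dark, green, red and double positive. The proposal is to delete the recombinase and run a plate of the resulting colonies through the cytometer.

Deletion preserves whatever orientations a cell already has, so that plate will be mostly red. Colonies descended from one integrant may all be identical. A better route lets a single mutant switch again temporarily.

Take one confirmed markerless deletant. Introduce the recombinase gene, with a working promoter, on a replicating shuttle plasmid, since an integrated copy would not readily be lost. Grow under selection until orientation PCR, run beside the parent and wild type, shows both forms of each promoter well represented. Plasmid-borne recombinase can remove the native bias, although the evidence comes from one enzyme in one species. If the skew persists, passage longer or adjust expression.

Next, passage several cultures without antibiotic, plate them, and patch to find sensitive colonies. Each is fixed in the state it held when the enzyme disappeared. Type both promoters, allowing about 30 clones for a 95% chance of finding a combination present at 10%.

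Keep several isolates of each kind. Before setting gates, confirm by PCR that plasmid and recombinase gene are absent and that orientations survive passage.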